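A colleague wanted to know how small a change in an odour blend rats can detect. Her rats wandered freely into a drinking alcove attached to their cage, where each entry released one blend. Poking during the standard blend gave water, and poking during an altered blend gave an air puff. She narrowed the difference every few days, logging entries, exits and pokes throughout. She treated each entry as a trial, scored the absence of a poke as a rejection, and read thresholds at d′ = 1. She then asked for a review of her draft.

The main weakness is the assumption that every entry was an attempt to drink. A rat that looks in and leaves is credited with rejecting the blend, which counts as a hit for the altered blend and a false alarm for the standard. Both rates are driven upward, d′ is compressed, and the rats seem less sensitive than they are. If a fifth of entries are of this kind, an unbiased d′ near 1 loses roughly a fifth of its value. The effect on thresholds is less certain, so I recommend this reanalysis.

1. Display the durations of standard-blend entries with and without pokes, using the days before air puffs if possible. Proceed only if brief, pokeless entries form their own peak.
2. Settle on a time limit that contains this peak and very few pokes. Do so before recalculating sensitivity.
3. Set aside all entries within the limit, for both blends and both outcomes. Retain longer entries without pokes. Trimming only the standard blend would manufacture sensitivity.
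4. For every rat and blend difference, estimate the hit rate H and false-alarm rate F over the same days as (rejections + 0.5)/(entries + 1).
5. Obtain d′ = z(H) − z(F), with z the inverse cumulative normal, and interpolate to 1. Plot the criterion, −[z(H) + z(F)]/2, to reveal growing caution as the blends become alike.
6. Print the new thresholds beside the original ones, and show whether adjacent limits change the conclusion.

The original figures belong in the paper because a rat can smell the altered blend and retreat immediately, and the limit discards that correct decision. State the proportion removed for each blend, as an excess for the altered one suggests such retreats. The expected change is mainly a fall in false alarms. A steep fall in hits would cast doubt on the filtering.

Two further checks would help. Delayed pokes to the altered blend can reveal discrimination that yes-or-no scoring overlooks. Recovery on an easy blend after the hardest would confirm that the rats were still working at the task.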